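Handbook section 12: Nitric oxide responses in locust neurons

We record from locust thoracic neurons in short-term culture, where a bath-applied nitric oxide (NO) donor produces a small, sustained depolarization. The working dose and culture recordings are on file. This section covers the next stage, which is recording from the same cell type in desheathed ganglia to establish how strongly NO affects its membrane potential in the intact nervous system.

1. Look for NO synthase in the surrounding tissue, using staining or published maps. NO diffuses, so a source needs no synapse onto your cell. Steady release may already saturate the response, leaving a donor little to add. This is called occlusion. Culturing removes that background supply along with the synapses, so a simple comparison cannot tell you which loss mattered.

2. Give cultures and ganglia the same dose. Read the potential between spikes before application and at fixed times afterward, such as 30 seconds and 3 minutes, so that the measurements are comparable.

3. Suppress NO production in a separate group of ganglia. This step matters most, because it gives a saturated pathway room to respond. Start with 1 mM L-NAME plus 100 µM 7-nitroindazole for one to two hours. Hold controls in vehicle equally long to account for solvent and aging.

4. Apply the donor, which bypasses the blocked enzyme. Calculate response = potential after − potential before, and compare inhibited and vehicle groups directly. Recovery toward the culture response supports occlusion. Adjust the incubation until recovery levels off.

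5. Examine the baseline. Removing a steady depolarizing signal should make it more negative, and an NO scavenger should do the same.

6. If nothing recovers, investigate incomplete inhibition, drug penetration, opposing synaptic input and changes caused by culturing. Extra synaptic events alone do not establish opposition, since excitation and inhibition can rise together.

7. Do not substitute cadmium or low-calcium saline for step 3. Both can reduce NO synthesis and silence calcium-activated potassium channels on which NO may act, so their effects extend beyond synapses.

The recipe rests on limited snail evidence, with saturation inferred and NO unmeasured. Locust release could be weak, intermittent or washed away, so let steps 3 to 5 decide for your preparation.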